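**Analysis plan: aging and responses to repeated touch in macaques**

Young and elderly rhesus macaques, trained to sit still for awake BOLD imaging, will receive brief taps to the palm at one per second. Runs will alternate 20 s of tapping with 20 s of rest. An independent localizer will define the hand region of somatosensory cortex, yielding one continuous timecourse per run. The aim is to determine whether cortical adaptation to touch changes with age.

**Rationale.** Undershoots following individual taps add up during a block, lowering the late signal much more than the onset. Age groups that adapt identically could thus show different declines, whether expressed as differences or ratios. Any conclusion about adaptation will therefore depend on the post-block signal.

**Measures.** Data will be scaled to percent change from the final 4 s of the preceding rest, after verifying recovery. Each animal will contribute transient (4–6 s from onset), sustained (12–20 s), and offset (26–30 s) means. Windows will be checked on the grand average before age labels are revealed.

**Initial comparisons.** We will report age differences, with confidence intervals, in these three means and in sustained minus transient.

**Deciding comparison.** Unless offsets are clearly comparable, we will retest the sustained difference in animals matched on offset, supplemented by sustained ~ age group + transient + offset. A nonsignificant offset difference with a wide interval will not count as comparable.

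**Simulation.** A fixed event, one second at 1 and three seconds at −0.20, will be convolved with a single-gamma function peaking at 5 s and then with the tap schedule. Only its negative amplitude will be varied to approximate each group's offset. Reproducing the sustained gap would show qualitatively that adaptation is not required. We will rerun this if the schedule changes, since short blocks and rests can greatly reduce the effect.

**Decision rules.** Differing transients will be reported as a possible responsiveness or gain effect. With similar transients, a higher plateau accompanied by a shallower offset will not alone be called reduced adaptation. A gap persisting at comparable transients and offsets will count as support for altered adaptation.

**Limitations.** The approach has little validation, and undershoot differences do not always yield sustained differences. Undershoots may have neural or vascular origins, and positive offsets will require a separate account. Because aging may affect undershoot and adaptation together, adjustment could remove a true effect, so unadjusted estimates will also be shown.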